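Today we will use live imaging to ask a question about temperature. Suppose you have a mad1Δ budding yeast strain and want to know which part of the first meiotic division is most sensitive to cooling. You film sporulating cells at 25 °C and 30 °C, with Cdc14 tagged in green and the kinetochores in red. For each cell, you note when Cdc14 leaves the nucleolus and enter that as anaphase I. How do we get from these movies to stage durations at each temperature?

First, change your anaphase marker to the cohesin Rec8. Film a strain with Rec8-GFP in place of green Cdc14, and call anaphase I at the first abrupt, lasting loss of most of the signal. A little stays around the centromeres until meiosis II.

Why go to that trouble? Cells lacking Mad1 or Mad2, unlike those lacking Mad3, often release Cdc14 before their kinetochores have even split at metaphase I. You would be recording anaphase in cells that had yet to reach metaphase.

Next, run two clocks. One goes from prophase exit, when the dispersed kinetochores recluster, to their splitting. The other goes from splitting to Rec8 loss. These mutants are slow through the first stage and quick through the second, so a total would blur exactly what you want to locate.

We cannot assume that the Cdc14 error cancels between temperatures, because its mechanism is unknown. Check in pilot movies at both temperatures that Rec8 loss accompanies poleward separation, and then hold your scoring rule fixed.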